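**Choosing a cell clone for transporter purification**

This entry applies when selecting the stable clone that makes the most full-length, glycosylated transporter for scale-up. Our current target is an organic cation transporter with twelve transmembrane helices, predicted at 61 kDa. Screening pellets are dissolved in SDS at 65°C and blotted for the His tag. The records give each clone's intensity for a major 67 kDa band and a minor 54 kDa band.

The telling detail is that twelve hydrophobic helices were heated in SDS. Even 65°C can send most of such a protein into a sharp aggregate band roughly 25% above the monomer. Ranking on 67 kDa could therefore reward an artifact, while the glycosylated monomer runs below prediction.

1. Freeze-thaw a duplicate pellet with protease inhibitors to limit cleavage. Recover membranes at 100,000 g for 30 minutes at 4°C.
2. Use buffered saline with 1% dodecyl maltoside and inhibitors overnight at 4°C to extract gently. Spin again to remove insoluble material.
3. Denature the supernatant in reducing SDS buffer overnight at room temperature, because heat promotes aggregation.
4. Blot beside the matching screening lysate. This is the deciding step, since signal moving upward with harsh handling indicates probable aggregation. An unchanged upper band may be authentic.
5. Confirm that suspect bands grow over 0 to 2.5 hours at 37°C in mild extract, because size alone is weak evidence.
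6. Check the candidate monomer with PNGase F, a mock digest and antibodies against both ends, to establish glycosylation and length. Then rank clones on that band using gentle extracts.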